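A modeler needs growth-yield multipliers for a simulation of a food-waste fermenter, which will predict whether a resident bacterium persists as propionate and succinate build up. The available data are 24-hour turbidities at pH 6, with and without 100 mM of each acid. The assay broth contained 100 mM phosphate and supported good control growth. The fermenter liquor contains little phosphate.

Most people would divide acid-treated turbidity by control turbidity. However, write blank-corrected turbidity as Y = Y₀·A·B(b)·J(b), where Y₀ is baseline growth, A the acid's effect, B the effect of buffer concentration b, and J their interaction, with B(0) = J(0) = 1. The control equals Y₀·B(b), so the ratio is A·J(b). Good control growth says nothing about J, which can turn stimulation into inhibition.

Because J is poorly known, measure each ratio at 0, 10, 50 and 100 mM phosphate, checking final pH and titrating if necessary. The zero-buffer ratio gives A. Confirm it in fermenter liquor before predicting persistence.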